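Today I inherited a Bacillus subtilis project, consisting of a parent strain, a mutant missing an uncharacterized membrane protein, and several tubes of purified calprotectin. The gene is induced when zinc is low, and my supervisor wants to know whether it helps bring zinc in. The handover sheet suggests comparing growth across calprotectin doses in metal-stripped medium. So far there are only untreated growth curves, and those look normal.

Calprotectin takes up manganese as well as zinc. If I leave both scarce, the parent will be short of manganese however well it imports zinc, and I could get two equally poor curves from a real uptake gene. So my main series needs excess manganese, with residual zinc as the only limiting metal.

I'll use Chelex-treated RPMI plus 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, bring MnCl₂ to 25 µM final, and omit zinc. Is that enough manganese? My highest dose is 400 µg/mL, and dividing by 24 gives about 17 µM heterodimer. At one manganese apiece, some remains free.

Each well gets four parts medium and one part protein in its buffer of 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. That supplies about 0.7 mM calcium for tight binding throughout the 0–400 µg/mL range. Overnight cultures go 1:20 into unsupplemented Chelex-treated RPMI for an hour, then 1:50 into the plate.

I also need comparison series with neither metal, 25 µM zinc alone, and both. I'm looking for a mutant that lags on manganese alone and recovers with zinc. Recovery without that lag would say little, as zinc can swamp the manganese site too.

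I'll read the raw traces before scaling growth at 10–12 hours to each strain's zero-dose wells in matching medium. If a fit doesn't converge, I won't give an IC50. Only failure to grow in the manganese medium without calprotectin would justify adding minimal zinc. Afterwards I'll seek confirmation with 10–25 µM TPEN in rich medium, zinc rescue and complementation.

The basis for all this is one mutant in a different species, and labs have had mixed results. My first job is therefore a small test of doses, timing and manganese tolerance in Bacillus.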